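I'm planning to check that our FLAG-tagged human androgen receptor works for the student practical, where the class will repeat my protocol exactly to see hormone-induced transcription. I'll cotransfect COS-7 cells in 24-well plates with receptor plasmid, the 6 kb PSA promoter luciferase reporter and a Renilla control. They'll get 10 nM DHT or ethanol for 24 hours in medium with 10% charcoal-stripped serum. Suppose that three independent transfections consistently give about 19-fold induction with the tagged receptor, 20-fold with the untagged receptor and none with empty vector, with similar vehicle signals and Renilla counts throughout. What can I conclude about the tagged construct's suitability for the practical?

Look first at what the class needs, which is a construct that gives an obvious hormone response under this exact protocol. Your tagged receptor gives about 19-fold induction against 20-fold for the untagged one, consistently over three independent transfections. That gap is about five percent, small enough to be ordinary transfection variation and too small to matter to a student.

Could something other than your receptor be producing the response? If an endogenous receptor in COS-7 cells, or a direct effect of DHT on the reporter, were responsible, the empty vector wells would respond too. They do not, so the induction depends on the plasmid you added.

Could the ratio be misleading? Fold induction can be inflated by a very low baseline, or by hormone lowering the Renilla signal used for normalization. Your vehicle signals and Renilla counts are similar throughout, which answers both concerns. The similar baselines also argue against the tag switching the receptor on by itself, or leftover androgen in the stripped serum causing trouble.

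Might the tag have a defect that this assay hides? It could, because 10 nM DHT should nearly saturate the receptor, and overexpression can conceal a modest loss of affinity or stability. That would matter if you were claiming that the two receptors behave identically at low doses or on other promoters. Your students, however, will use the same dose, cells, reporter and timing, so a difference that appears only elsewhere will not affect them. Nor do you need an anti-FLAG blot, since their readout is luciferase and does not depend on detecting the tag.

With those results, you can conclude that the tagged construct is suitable for the practical, giving strong, reproducible, DHT-dependent transcription comparable to the untagged receptor under these conditions. Go ahead with the protocol unchanged, with no further validation. I am very confident in that decision, and although beginners will probably get noisier numbers than yours, a response this large should remain easy to see.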